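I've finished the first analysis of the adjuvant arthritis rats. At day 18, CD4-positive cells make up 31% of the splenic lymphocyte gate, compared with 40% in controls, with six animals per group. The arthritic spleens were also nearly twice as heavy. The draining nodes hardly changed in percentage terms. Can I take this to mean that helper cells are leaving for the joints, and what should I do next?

No, not from these data, because the spleen may have lost no helper cells at all. If lymphocyte numbers rose in line with weight, 31% of nearly twice as many would be about 50% more CD4 cells than in controls. Weight is an unreliable stand-in, though, since adjuvant arthritis expands splenic myeloid cells and red cell production. My best bet is dilution by other cells, some of which fall inside a lymphocyte scatter gate.

The unchanged node percentages don't settle it either, as a draining node can enlarge severalfold with much the same composition.

I'd work through it in this order:

- Calculate CD4 T cells per spleen and per node from total counts and their fraction of all live leukocytes. Plot each animal and give the group difference with a confidence interval. If you didn't count, report the result as a change in proportion only.
- Revisit the gating. Rat monocytes and most rat splenic marginal zone B cells express CD4, the latter often as brightly as T cells, so a change in either could shift your percentage. Use live CD45-positive, CD3-positive, CD4-positive cells if your panel allows, and otherwise report them as CD4-positive cells rather than helper cells. Within the CD3 gate, a stable CD4 to CD8 ratio with fewer T cells overall favors dilution, while a falling ratio suggests a subset-specific change.
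- Find out what expanded or shrank. Next time, add CD11b/c, a granulocyte marker such as RP-1, CD45RA for B cells and HIS57 for their marginal zone subset, with counting beads and a blood sample. Histology on any saved spleen would show red pulp expansion, granulomas or a thinned marginal zone.
- Look in the joints. Stain ankle sections for CD3, using EDTA decalcification, or digest synovium with collagenase for flow, checking first that the enzyme spares CD4. Sampling before onset, around day 11 and at day 18 would show the order of events.

Even fewer cells in the spleen and more in the joints wouldn't prove movement between them, and the joint infiltrate may be too small to dent the splenic pool. If trafficking is the central question, transfer labeled CD4 T cells (sorted on both CD3 and CD4) from arthritic donors into syngeneic arthritic and control recipients, then compare joints, nodes and spleen about 24 hours later.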